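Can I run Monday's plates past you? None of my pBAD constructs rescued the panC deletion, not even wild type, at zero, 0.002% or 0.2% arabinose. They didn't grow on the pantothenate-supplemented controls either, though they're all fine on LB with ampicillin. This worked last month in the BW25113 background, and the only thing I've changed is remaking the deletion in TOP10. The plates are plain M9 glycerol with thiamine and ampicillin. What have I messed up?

Your plates are missing leucine. TOP10 is a leucine auxotroph because its ara-leu deletion removes the biosynthetic genes, whereas BW25113 makes its own. That explains why even the pantothenate controls failed.

Add L-leucine at about 50 µg/ml. Adding isoleucine and valine together at similar levels can help if growth is sluggish, but avoid valine alone, which inhibits K-12 strains. To confirm, streak parental TOP10 with and without leucine, leaving out ampicillin.

Then repeat your arabinose series with washed cells, an empty-vector control and the pantothenate plates, allowing two to three days on glycerol. Score mutants at the lowest arabinose level where wild type grows well, even zero, since cells need little pantothenate and an overproduced, crippled enzyme may still rescue. TOP10 can be slow on minimal medium even when supplemented, so go back to BW25113 if it stays poor.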